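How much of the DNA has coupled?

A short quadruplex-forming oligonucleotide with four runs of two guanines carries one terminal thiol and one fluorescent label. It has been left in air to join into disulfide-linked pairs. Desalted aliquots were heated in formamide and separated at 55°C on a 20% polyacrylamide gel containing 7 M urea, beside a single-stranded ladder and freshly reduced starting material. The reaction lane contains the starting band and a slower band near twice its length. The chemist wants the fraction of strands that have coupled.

The usual approach is to call the slower band a dimer and measure its share of the signal. Its weakness is that mobility depends on shape as well as size. On a cold native gel containing potassium, a single strand folded into a two-tetrad chair can trail its unfolded form and lie among multimers. Counting strands then requires imino shifts, D2O exchange, melting hysteresis and dilution.

This separation, however, took place in hot urea after desalting and heating in formamide. Two-tetrad folds do not survive that treatment, so no loop topology remains to slow a monomer. The disulfide does survive. The ordinary reading therefore holds, and the yield follows in five steps.

1. Assign the bands by length. Denatured chains move more slowly as they get longer. The band matching the reduced material contains one oligonucleotide, and the band near twice that length contains two. With one thiol per strand, disulfide formation cannot build longer chains.

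2. Relate signal to amount. Let the lane contain m moles of free strands and d moles of pairs, and let each mole of label give signal k. The fast band then has intensity F = km. Each pair carries two labels, so the slow band has intensity S = 2kd.

3. Count the strands. The total is m + 2d, of which 2d have coupled. The coupled fraction is therefore f = 2d/(m + 2d).

4. Substitute the intensities. The constant k cancels, leaving f = S/(F + S). No further factor of two is needed, because the signal already counts strands.

5. Measure both bands in the same lane of an unsaturated image, subtract the local background from each, and evaluate the expression.

Report 100f as the percentage of strands coupled. The gel is sufficient for this purpose.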